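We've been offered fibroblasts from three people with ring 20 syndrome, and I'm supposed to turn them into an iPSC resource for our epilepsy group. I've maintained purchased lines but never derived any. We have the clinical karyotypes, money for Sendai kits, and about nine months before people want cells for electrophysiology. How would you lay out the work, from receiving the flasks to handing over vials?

Plan around the ring being lost or rearranged. Cells can replace it with a duplicated normal 20, so warn the group that ring-positive lines aren't guaranteed.

In month one, confirm consent, test for mycoplasma, freeze backups and count rings in 50 to 100 fibroblast metaphases, since blood mosaicism may differ.

During months two to four, reprogram early passages, ideally with a core's help. Pick 12 to 24 clones per donor, freezing and karyotyping early, as arrays miss complete rings. SNP array the keepers alongside their fibroblasts. Ring-free, biparental clones from mosaic donors make excellent isogenic controls.

By month eight, confirm Sendai clearance, identity and pluripotency, and bank two or three clones per available genotype. Array each bank, because rings can lose large segments even when every metaphase shows one. Hand over vials with these arrays, post-thaw ring counts and a passage limit, and have users recheck copy number at the passage they differentiate. If no rings survive, try converting fibroblasts directly into neurons.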